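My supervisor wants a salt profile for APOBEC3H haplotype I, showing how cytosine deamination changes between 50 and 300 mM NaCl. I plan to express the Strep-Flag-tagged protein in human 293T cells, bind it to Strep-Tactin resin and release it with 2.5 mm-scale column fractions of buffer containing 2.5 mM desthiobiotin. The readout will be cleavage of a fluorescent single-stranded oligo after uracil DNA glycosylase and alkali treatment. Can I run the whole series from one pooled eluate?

Haplotype I rings a bell. When it is made in Sf9 insect cells with a glutathione S-transferase tag, it deaminates DNA on glutathione beads, yet nothing is detectable with the eluted protein. That preparation has to be assayed on fresh beads.

Mine is the Strep-Flag version from 293T cells, though, and that protein is active after desthiobiotin elution. My plan already follows a working route to soluble enzyme, and one pool will make equal dosing easy.

Haplotype I accumulates to lower levels than haplotype II in these cells, so I'll allow for concentrating the pool. Every tube will get the same amount of enzyme and 100 nM oligo, and I'll count the salt brought in by the eluate when calculating the final NaCl. My ordinary controls will be the inactive E56A mutant, for contaminating activity, and uracil-containing DNA, for the cleavage step. I'll equalize the salt before adding glycosylase so that detection is comparable across tubes.

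I'll elute the whole batch, pool it and run the series in solution.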